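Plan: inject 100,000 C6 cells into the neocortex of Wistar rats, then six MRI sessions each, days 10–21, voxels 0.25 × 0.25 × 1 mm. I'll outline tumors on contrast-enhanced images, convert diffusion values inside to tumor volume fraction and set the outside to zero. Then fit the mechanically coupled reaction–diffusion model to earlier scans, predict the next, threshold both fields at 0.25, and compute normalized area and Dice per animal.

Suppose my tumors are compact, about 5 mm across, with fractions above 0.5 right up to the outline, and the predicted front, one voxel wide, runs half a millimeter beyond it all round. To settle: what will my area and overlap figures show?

Let's draw two concentric circles: the measured tumor with radius 2.5 mm and the prediction with radius 3 mm. Their areas are about 19.6 and 28.3 mm², and the overlap is the whole smaller circle.

If our scores misled us despite good scans and a clean fit, which step could be responsible? We might suspect the 0.25 cutoff, since it defines both boundaries. But our measured field drops from above 0.5 straight to zero, so any positive cutoff up to 0.5 returns the same outline. The contrast tracing sets that boundary.

The predicted edge can move, but only within a front 0.25 mm wide. Even a generous shift of half a voxel either way gives radii of 2.875 to 3.125 mm, area ratios of roughly 1.32 to 1.56, and Dice of 0.86 to 0.78. To erase the mismatch we would need two full voxels, which that front cannot supply.

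So we should see a predicted area about 1.44 times the measured one and Dice of about 0.82, from twice 19.6 divided by 47.9. Normalizing both areas to a common reference preserves that 44% excess. The figures will show a well-centered prediction that really overshoots the outlined tumor, and a moderately different cutoff won't change that reading.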